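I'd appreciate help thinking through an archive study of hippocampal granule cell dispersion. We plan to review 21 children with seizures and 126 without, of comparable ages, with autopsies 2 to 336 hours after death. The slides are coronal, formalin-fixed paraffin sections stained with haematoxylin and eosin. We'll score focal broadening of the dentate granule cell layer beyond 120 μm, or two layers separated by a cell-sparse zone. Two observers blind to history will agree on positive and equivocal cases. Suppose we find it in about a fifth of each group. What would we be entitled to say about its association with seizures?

My first thought is whether something other than true dispersion could fill both groups with positives. Oblique cuts through the curved dentate gyrus can broaden or apparently double the layer, and postmortem change over as much as two weeks could loosen it. To hide a strong association, though, these would have to explain most control positives while contributing little among the seizure cases, or else true dispersion would still appear as an excess. With comparable ages and the same preparation, I doubt that. I would check that positives do not cluster at bends or long postmortem intervals, and that the result holds without equivocal cases.

Could the controls have had unrecognised seizures? A few might, but explaining about 25 positive children that way would require implausibly widespread missed disease.

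The firmer limit is what 21 children can tell me. About four positives among them, against 25 of 126, gives a risk ratio near one, with a rough 95% interval of 0.4 to 2.5. That argues against a very large enrichment but leaves room for a doubling.

I would conclude that dispersion, as defined here, is common in children without a seizure history and showed no detectable association with seizures in this autopsy series. It is therefore not specific to seizures, and finding it in an individual child should not be taken as evidence that they occurred. I would stop short of claiming that there is no association at all, or extending the result to the marked dispersion seen with hippocampal sclerosis in chronic temporal lobe epilepsy.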